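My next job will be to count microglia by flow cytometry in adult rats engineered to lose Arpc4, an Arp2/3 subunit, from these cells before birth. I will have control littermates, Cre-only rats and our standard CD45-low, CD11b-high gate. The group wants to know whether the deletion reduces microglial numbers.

A quick count could mistake dim cells for missing cells. In adult mice with developmental Cx3cr1-Cre deletion of Arpc4, microglia remain CD45-low but split into CD11b-high and CD11b-low populations. If rats do likewise, our gate will undercount.

I will therefore stain a few mutants beside both control groups, take live CD45-positive singlets, exclude lymphocytes, monocytes and neutrophils with rat-appropriate markers, and examine CD45 and every level of CD11b. If a dim population appears only in mutants, I will count both populations separately. If none appears and our gate holds the mutant cells, I will keep it.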